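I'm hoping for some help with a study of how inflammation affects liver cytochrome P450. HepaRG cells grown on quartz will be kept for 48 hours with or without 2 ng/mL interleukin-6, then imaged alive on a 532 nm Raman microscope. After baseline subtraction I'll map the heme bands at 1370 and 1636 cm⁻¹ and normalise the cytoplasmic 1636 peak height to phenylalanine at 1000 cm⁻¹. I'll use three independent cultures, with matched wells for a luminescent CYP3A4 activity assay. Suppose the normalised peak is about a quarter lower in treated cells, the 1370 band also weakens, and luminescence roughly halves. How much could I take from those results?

The first consideration is what the bands represent. At 532 nm, heme scattering is resonance enhanced, with 1370 cm⁻¹ marking ferric heme and 1636 cm⁻¹ its low-spin form. Resting cytochrome P450 is largely in that state and is abundant in differentiated HepaRG hepatocytes, so a loss of enzyme should weaken both bands.

Scattering from interleukin-6 itself could in principle overlap this region. However, 2 ng/mL is roughly 0.1 nM of a protein with no visible chromophore, against cellular protein on the order of 100 mg/mL. Its contribution is many orders of magnitude too small, and added scattering would not readily explain a decrease.

A more relevant limit is that cytochrome b5 and oxidised cytochrome c share these bands, and a change in redox or spin state can weaken them without loss of protein. To account for the whole result, those pools would have to change substantially while P450 contributed little. That is less likely than P450 suppression, which is a well-established action of interleukin-6 and is independently supported here by the activity assay. The same spectra offer a check, since reduction of these cytochromes should strengthen the ferrous bands near 750 and 1585 cm⁻¹.

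The unequal declines are no contradiction. Luminescence follows mainly one isoform, whereas the Raman peak includes less responsive P450s and other hemes. If CYP3A4 and similarly suppressed isoforms supplied roughly half of the peak, halving them would lower it by a quarter.

Provided that comparable hepatocyte-like cells are imaged and the matched wells hold similar viable cell numbers, the results would be good evidence that interleukin-6 roughly halves CYP3A4 activity, with an accompanying fall in ferric low-spin heme most plausibly due to P450 loss. They would support Raman imaging as a label-free indicator of that suppression. Stating an exact percentage loss of P450 protein, or assigning the spectral change to CYP3A4 alone, would require a protein measurement.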